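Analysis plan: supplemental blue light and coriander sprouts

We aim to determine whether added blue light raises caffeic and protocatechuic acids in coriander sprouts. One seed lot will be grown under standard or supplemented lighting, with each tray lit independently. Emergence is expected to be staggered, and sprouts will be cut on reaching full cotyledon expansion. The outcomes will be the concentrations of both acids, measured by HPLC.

We will decide whether a tray's cuttings can be combined before starting the main experiment. Melon sprouts reaching this stage a week apart differ severalfold in phenolic acids and can respond differently to salt. That finding does not establish the same for coriander under blue light, but a similar gap would let altered development pass for altered chemistry.

A pilot will use four standard and four supplemented trays. Early and late sprouts will be cut at the same stage, counted, weighed and assayed separately. Each acid will be expressed per unit dry mass, because a phenolic total can conceal opposing differences. We will specify beforehand how large a discrepancy would alter our conclusion.

If the cohorts agree within that margin in both concentration and light response, we will pool for this seed lot and light dose. If either comparison fails, or the readings are too faint or variable to judge, we will retain separate samples. We will then model lighting, cohort and their interaction with a random tray effect, and report light effects within cohorts alongside each cohort's share and harvest day.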